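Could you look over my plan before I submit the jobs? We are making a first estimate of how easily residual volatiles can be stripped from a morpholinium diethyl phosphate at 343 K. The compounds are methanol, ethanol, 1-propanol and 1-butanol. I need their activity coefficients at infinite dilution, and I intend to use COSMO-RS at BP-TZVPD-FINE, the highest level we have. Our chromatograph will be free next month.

Go ahead with FINE. The highest level becomes a poor choice in diethyl phosphate liquids when you need values for hydrocarbons. It can overshoot alkanes about tenfold, and the inexpensive BP-SVP-AM1 then lands nearer, though low. Your four compounds are all alcohols, a family for which FINE is the preferred starting point anyway.

Prepare both ions and all solutes at that level. If you enter the ions separately, make sure γ∞ is halved exactly once, by you or the program. Experience varies between labs, so check one or two values when the chromatograph is free.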